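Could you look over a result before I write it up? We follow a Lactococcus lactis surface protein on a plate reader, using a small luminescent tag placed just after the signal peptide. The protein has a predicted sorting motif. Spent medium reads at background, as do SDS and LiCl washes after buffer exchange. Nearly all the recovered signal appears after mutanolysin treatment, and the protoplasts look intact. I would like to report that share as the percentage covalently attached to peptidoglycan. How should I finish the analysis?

Readings like these arise whenever a protein stays in place until the wall around it is dismantled. A covalently linked protein behaves that way, but so can a trapped or tightly bound one, even in cells with no sortase. The plate reader measures release without identifying a bond, and intact protoplasts only argue against lysis.

1. Make the control that matters most. Express the same tagged protein with a disabled sorting motif, or in a strain lacking every sortase. Removing only the housekeeping enzyme may leave a pilus sortase working. Use cells lacking the tagged protein to establish background.
2. Save the medium from each strain and divide the cells four ways. Give one portion 0.5% SDS for 90 minutes at 25 °C, another 1 M LiCl for one hour at 42 °C, another buffer alone, and the last mutanolysin in 0.5 M sucrose with protease inhibitors. Keep both washes, since they remove different proteins.
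3. Assay equal cell equivalents, calculated as optical density times culture volume. Verify that the washes extract a known non-covalent wall binder. Also take a known amount of tagged protein through each treatment, because detergent and salt can suppress luminescence.
4. Compare all fractions between strains. Signal moving into the mutant's medium or washes supports anchoring, even if plenty remains in its digest.
5. If the profiles match, this assay cannot decide. Check by immunoblot whether the protein stays with purified walls after boiling in SDS, or identify the peptidoglycan-linked peptide by mass spectrometry.

There is little evidence on how often proteins mimic anchoring, so you need the control to judge yours. For now, label your number "percentage released by mutanolysin" and describe the protein as tightly wall-associated. A shift would justify "motif-dependent anchoring" or "sortase-dependent anchoring," according to the mutant used. Showing the bond itself takes chemical analysis.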